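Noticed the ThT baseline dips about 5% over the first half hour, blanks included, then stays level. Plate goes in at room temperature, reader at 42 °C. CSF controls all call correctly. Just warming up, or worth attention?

That's just warming up. ThT fluorescence falls as temperature rises, and a plate can easily take half an hour to reach 42 °C. A small dip that includes the blanks and then levels off, with controls calling correctly, needs no fix.

If your threshold uses the first few readings, take the baseline from just after the plateau instead, say 45 to 90 minutes, provided nothing has started rising by then. If that window is fixed by a validated protocol, leave it as it is.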